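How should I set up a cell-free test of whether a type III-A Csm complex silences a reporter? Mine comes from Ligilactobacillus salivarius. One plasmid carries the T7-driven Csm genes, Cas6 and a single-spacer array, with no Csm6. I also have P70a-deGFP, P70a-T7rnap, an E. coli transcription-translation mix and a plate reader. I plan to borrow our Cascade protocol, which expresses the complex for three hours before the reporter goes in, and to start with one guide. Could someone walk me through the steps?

Change the timing first, and add all the plasmids together. A head start can strengthen repression by type I-E Cascade, but in reactions without Csm6 it can erase repression by L. salivarius Csm, so an active complex looks dead. The cause is unknown, and the evidence is limited to one guide and extract. Still, simultaneous addition can reveal the hidden repression and takes no extra work.

1. Make guides against several positions, since a poor guide can also hide activity. Include early transcript sites without an anti-tag, a target flank that pairs with the crRNA's repeat-derived tag.
2. Make a nontargeting guide as your reference and a template-strand guide to check RNA specificity.
3. For each guide, assemble a 12 µL reaction containing 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG, all present from the start. Prepare a mix-only blank too.
4. Split each reaction into two 5 µL wells and read fluorescence for 16 hours at 29°C.
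5. From the endpoints, calculate relative expression as (targeting − blank)/(nontargeting − blank). Values well below one indicate repression.
6. If you see repression, add Csm-free and catalytically dead controls before attributing it to cleavage.
7. If you see none, run your best candidate and the nontargeting guide both with simultaneous addition and with the three-hour head start. Do this in triplicate with one lot of mix.
8. Compare raw fluorescence as well as ratios. If the nontargeting signal collapses after the wait, first try a shorter wait or fresh mix.

One failed guide or schedule never proves inactivity. If neither schedule works, try more guides and measure RNA cleavage directly before you give up on the complex.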